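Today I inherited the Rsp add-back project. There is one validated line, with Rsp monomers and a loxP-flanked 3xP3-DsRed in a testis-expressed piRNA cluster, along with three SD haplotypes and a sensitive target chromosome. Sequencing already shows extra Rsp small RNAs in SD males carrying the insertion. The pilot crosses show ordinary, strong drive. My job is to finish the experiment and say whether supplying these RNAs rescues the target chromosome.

Before expanding the pilot, I need a version of this line without DsRed. The sequencing tells me that the RNAs exist, but it cannot tell me that they act. A powerful euchromatic promoter could disturb their production or routing from the cluster and so conceal a rescue. That explanation is untested, and the precedent is a lone construct, but I cannot trust a null until I have looked.

I will set up the Cre cross first, pick out chromosomes that have lost red fluorescence, and then get rid of Cre. I will check by PCR that the cassette is missing and the monomers are still there.

The decisive males will carry this excised allele. Beside them go marked and parental males, all in one genetic background. Each genotype gets small RNA sequencing, including a look at the rest of the cluster. An empty insertion with its marker removed will show whether merely interrupting the cluster matters.

I will cross a minimum of ten males individually per genotype. To separate drive from survival, I will obtain w, the ratio of SD to non-SD progeny of heterozygous females. A male with D SD progeny and N others then scores D/(D + wN).

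All three haplotypes go in. For each, I will ask whether Rsp RNAs are depleted relative to a non-driving control matched for Rsp copy number, since a driver that leaves them alone may ignore the supplement.

I also want the native array to supply extra RNAs independently. I can try knocking out Kipferl, provided replicated testis sequencing in the very genotype I score shows the small RNAs rising. Ovary data and RT-qPCR of longer transcripts cannot establish that. Its effects on other repeats also mean that I still need the insertion result.

If rescue requires excision and the native route agrees, I will report that DsRed's cassette probably masked it. If the excised allele overexpresses without rescuing, my negative will name the dose and haplotypes it covers.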